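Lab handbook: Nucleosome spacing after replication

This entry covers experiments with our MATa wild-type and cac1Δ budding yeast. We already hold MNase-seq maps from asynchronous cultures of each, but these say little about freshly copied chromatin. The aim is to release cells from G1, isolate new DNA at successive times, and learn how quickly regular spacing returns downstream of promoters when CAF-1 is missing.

1. Label both strains by density. Although wild type tolerates 50 μM EdU, it can trigger the checkpoint and cripple S phase in cac1Δ, and later harvesting leaves that stress in place. The evidence is qualitative, so test any EdU alternative by comparing progression and checkpoint activation with and without label.
2. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until DNA is uniformly heavy. Deuterium helps short fragments separate.
3. Apply alpha factor for 90 minutes, filter, wash and continue the arrest for 60 minutes in light rich medium, so new strands will be light.
4. Wash and release at 23°C without EdU. Fix about every five minutes from 33 to 60, then at 80, to span replication and recovery.
5. Digest with MNase and purify the DNA. To separate it by density, spin in CsCl (1.4 g per gram of Tris-EDTA) in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5.
6. Collect about 20 fractions, then dialyse and sequence heavy-light and heavy-heavy DNA. Compare their promoter-aligned peaks, because heavy-heavy DNA is each digest's unreplicated reference.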